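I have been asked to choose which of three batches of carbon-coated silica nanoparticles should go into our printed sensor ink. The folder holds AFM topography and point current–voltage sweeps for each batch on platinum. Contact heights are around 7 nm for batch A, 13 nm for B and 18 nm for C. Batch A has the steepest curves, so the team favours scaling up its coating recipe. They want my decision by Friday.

Hold the ranking until insulating and conducting reference particles show at what heights these curves can be trusted. That will be my advice, because leakage between tip and substrate can resemble conduction up to about 20 nm, far past tunnelling range. Batch A might lead simply because it lets the tip closest to the platinum. Drying the samples or repeating the sweeps would not exclude that.

Experience varies between labs, and some setups pass almost nothing through a few nanometres, so I have to find our own limit.

1. I will put vaterite and gold particles on the same platinum, spanning all three batches' heights and continuing well past 20 nm. References and samples get overnight vacuum drying, a dry measuring atmosphere and the same tip type and settings.
2. I will take about 100 sweeps on bare platinum to see the highest conductance we can measure.
3. I will find particles in non-contact mode, lift the tip between points and log h = z(tip in contact) − z(substrate) for every sweep. Diameters could badly overstate the gap.
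4. I will fit G = dI/dV near zero bias and plot it against h for all five materials.
5. I will mark the height beyond which vaterite sinks into the noise while gold stays high, and judge the batches only on points above it. If vaterite still conducts at large heights, I will look for water or contamination.
6. For any batch below that mark, I will request thicker, continuous pieces and check their topography. Loose heaps could make a good material look dead through bad contacts. Conducting pieces would only be supporting evidence for single particles.

If nothing clears the cutoff, Friday's report will say that the current could not be separated from leakage and that no batch has been shown to conduct or insulate. Even usable points will not give absolute conductivities or identify the carriers.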